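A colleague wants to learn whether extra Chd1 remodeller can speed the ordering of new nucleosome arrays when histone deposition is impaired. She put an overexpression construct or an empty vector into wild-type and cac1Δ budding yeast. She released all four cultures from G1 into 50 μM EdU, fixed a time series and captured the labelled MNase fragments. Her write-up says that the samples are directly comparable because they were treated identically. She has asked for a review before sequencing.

Two of these cultures lack Cac1 and entered S phase in 50 μM EdU. Although wild type tolerates that exposure, it can switch on the checkpoint and seriously obstruct replication in cac1Δ. Identical treatment therefore does not make the samples comparable. Any apparent benefit of Chd1 could reflect a changed response to the label, however late she harvested.

I recommend holding the libraries and relabelling all four cultures by mass, which preserves DNA chemistry.

She should grow them at 30°C in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully heavy, then arrest them there with alpha factor for 90 minutes. After filtering and washing, they need 60 minutes in light rich medium with alpha factor, another wash, and release into EdU-free light medium at 23°C. Fixation at roughly five-minute intervals from 33 to 60 minutes, plus 80, is a starting schedule to adjust.

Next she should digest with MNase and band the purified DNA in CsCl, using 1.4 g per gram of Tris-EDTA. A suitable vertical-rotor run is 65,000 rpm for 50 hours, then 50,000 for 18 and 28,000 for 3.5. From about 20 fractions, she should dialyse and sequence the copied heavy-light DNA and the uncopied heavy-heavy DNA.

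Early heavy-light reads should spread from origins similarly in every culture. She can date each sample by finding the one-sided distance from isolated origins that holds half the reads and dividing by 1.6 kb/min. The test is then whether extra Chd1 reduces the difference between the fractions' promoter-aligned peaks at equal ages, with dinucleosome lengths confirming spacing.

She will get about a third of EdU's enrichment and lose events before about five minutes. The EdU problem has only qualitative support in one mutant, so any return to EdU should follow checks of replication progress and checkpoint activation in her own strains, with and without label.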